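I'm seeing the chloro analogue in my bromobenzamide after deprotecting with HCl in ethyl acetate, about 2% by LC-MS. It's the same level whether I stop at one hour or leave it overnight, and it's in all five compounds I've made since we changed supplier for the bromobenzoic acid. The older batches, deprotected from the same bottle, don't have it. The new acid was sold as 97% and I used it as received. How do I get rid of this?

The chloro compound is almost certainly coming in with the new bromobenzoic acid. Halogen exchange during deprotection should increase with time and would have affected the older batches too, whereas 2% chlorobenzoic acid fits within a 97% specification and would couple just like the bromo acid. Changing the deprotection won't help.

1. Confirm it by running the old and new acids side by side on a slow gradient. In negative mode, look for m/z 155/157 (3:1), usually just ahead of the bromo acid at 199/201. If they ionise poorly, check a retained protected amide, which should already contain the chloro analogue. Quantify by UV, since ion counts can mislead.

2. Replace the acid, which is the easiest fix. Go back to the old supplier or buy a 99% grade, ask for the lot's chromatogram, and test it before use. An assay by titration will barely register this impurity. Send the new supplier your trace and ask for a replacement.

3. If you have to use this lot, try recrystallising a gram from aqueous ethanol and check both crystals and liquor. Chloro and bromo analogues often co-crystallise, so give up if one or two rounds make little difference.

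4. Purify the five existing compounds by reverse-phase prep HPLC, as ordinary silica is unlikely to separate them. Use a shallow gradient, around 0.5 to 1% acetonitrile per minute, load lightly and cut the front of the main peak into small fractions. If C18 fails, try a phenyl-hexyl or PFP column with methanol. If you can't get resolution, remaking them from clean acid will be quicker.

Before repurifying, consider what the compounds are for. For initial screening, 2% of such a close analogue is usually acceptable if you record it and overall purity exceeds 95%. If a Suzuki or similar coupling comes next, the chloride will largely stay unreacted under mild conditions and be much easier to remove afterwards.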